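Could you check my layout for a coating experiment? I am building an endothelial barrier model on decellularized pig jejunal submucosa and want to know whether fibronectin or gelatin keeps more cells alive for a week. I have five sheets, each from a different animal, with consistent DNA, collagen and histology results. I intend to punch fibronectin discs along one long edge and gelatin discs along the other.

Change the layout, because one edge may be smooth tissue and the other wrinkled, despite matching quality checks. Smooth tissue can support around 40 percentage points more endothelial viability at a week, which could make the worse coating look better.

Map both regions by eye, then randomize discs from each to both coatings. On day 7, subtract gelatin viability from fibronectin viability within each region of each pig. Average across pigs, combining regions only if the differences agree. The regional gap is uncertain on coated tissue, so also compare regions under each coating.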